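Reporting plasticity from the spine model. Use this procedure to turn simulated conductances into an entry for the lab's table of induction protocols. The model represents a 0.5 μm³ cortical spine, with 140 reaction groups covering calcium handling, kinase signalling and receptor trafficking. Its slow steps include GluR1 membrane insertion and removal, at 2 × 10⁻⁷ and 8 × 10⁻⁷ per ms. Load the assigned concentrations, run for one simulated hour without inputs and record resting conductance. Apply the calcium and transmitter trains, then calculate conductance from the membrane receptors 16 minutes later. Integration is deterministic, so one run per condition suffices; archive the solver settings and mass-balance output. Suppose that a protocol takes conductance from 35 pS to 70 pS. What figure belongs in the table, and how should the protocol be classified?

We have a conductance that doubles, but we are comparing two times in one run, so we should ask how much it would have moved without stimulation. The assigned concentrations needn't be at steady state, and trafficking is slow. Is an hour enough?

For a receptor moving into and out of the membrane, the relaxation rate is the sum of the two rate constants. That gives us 10⁻⁶ per ms, or a time constant of 1,000 seconds, about 17 minutes. An hour is 3.6 time constants, leaving about 2.7% of the initial displacement from equilibrium. Over the next 16 minutes, about 62% of that remainder decays. The drift during our measurement is therefore roughly 1.7% of the initial displacement.

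Now let's try some bad starting points. These rates put 20% of the exchanging pool in the membrane at equilibrium. If we start with none there, membrane GluR1 creeps up by under 2% during the measurement, which is roughly 0.6 pS if conductance scales with it. If we start with all of it there, it falls by about 6%, or roughly 2 pS, which would slightly hide potentiation. Neither comes close to a 35 pS rise.

The full network is more complicated than this two-state estimate, but another process would have to double conductance unaided between minutes 60 and 76 to explain our result. Nothing in the stated slow kinetics suggests that, so we can attribute the rise to the stimulus.

We enter 70/35 = 2.0, meaning 200% of baseline or a 100% increase, and classify the protocol as inducing long-term potentiation, measured 16 minutes after stimulation.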